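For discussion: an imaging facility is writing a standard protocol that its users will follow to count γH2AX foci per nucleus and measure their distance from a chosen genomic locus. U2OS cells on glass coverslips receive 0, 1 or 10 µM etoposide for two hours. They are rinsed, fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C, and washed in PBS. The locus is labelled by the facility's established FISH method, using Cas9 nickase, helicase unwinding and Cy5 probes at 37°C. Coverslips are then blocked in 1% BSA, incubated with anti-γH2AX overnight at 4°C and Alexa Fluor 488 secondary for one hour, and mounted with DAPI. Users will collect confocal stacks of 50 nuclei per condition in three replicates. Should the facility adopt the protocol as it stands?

The nickase is an obvious suspect because it cuts DNA, but it acts after fixation, when cells can no longer mount a damage response, so it should not create γH2AX foci. Unwinding at 37°C avoids the distortion of heat denaturation, Cy5 is well separated from Alexa Fluor 488, and the sampling is reasonable. Foci may crowd at 10 µM etoposide, but that would be visible in the images and the lower dose provides a fallback.

The fixative is harder to dismiss. It is established for FISH, which needs DNA to be retained and accessible, whereas γH2AX is a modified histone. Methanol with 50% acetic acid does not crosslink proteins and can extract histones or alter their detection, though the effect on staining differs between laboratories. Success with the locus probe therefore says nothing about how much γH2AX survives.

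Complete loss would be noticed. Partial loss is the greater risk, because bright foci could persist and still increase with dose while faint ones disappear. The untreated control and all three replicates would look satisfactory, yet counts would be too low and distances to the nearest focus too long. Nothing in the protocol compares the signal with a preparation known to preserve it. Simply switching to formaldehyde is no assured remedy either, since crosslinking could impair this FISH method.

The facility should not adopt the protocol yet. It should first run sister coverslips at 0 and 1 µM, comparing the full procedure with conventional 4% formaldehyde fixation, Triton permeabilisation and immunostaining alone, using identical imaging settings. Agreement in focus counts and contrast would support adoption unchanged. A shortfall would call for staining γH2AX first under conventional conditions, post-fixing the antibodies, and then re-establishing FISH on those samples. Confidence that this comparison is needed is high, although the extent of any loss remains unknown.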